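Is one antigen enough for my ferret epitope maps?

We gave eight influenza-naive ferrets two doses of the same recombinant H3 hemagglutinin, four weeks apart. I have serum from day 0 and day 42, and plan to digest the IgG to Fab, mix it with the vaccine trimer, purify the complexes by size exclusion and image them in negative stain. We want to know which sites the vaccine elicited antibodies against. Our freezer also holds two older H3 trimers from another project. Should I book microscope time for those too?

Best answer: The vaccine trimer is enough for your question.

Older strains earn their microscope time when subjects have already met a related antigen. A vaccine can then activate memory B cells through multivalent binding, even though their antibodies grip it poorly as single Fabs. Those Fabs may be missing from the vaccine map yet visible on a strain like the one that primed them.

Your ferrets were influenza-naive, and both doses contained the same protein. They have no memory of an earlier strain to recall, and you are already imaging the antigen that selected their antibodies.

Go ahead with both bleeds. Incubate about 500 µg of Fab/Fc digest with 10 µg of trimer for 16–20 hours at room temperature, run the column, and stain promptly at about 20 µg/mL. Collect 100,000–400,000 particles per complex, classify them in three dimensions, and compare day 42 with day 0. Describe empty sites as undetected, since scarce or weak antibodies can escape any such map.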